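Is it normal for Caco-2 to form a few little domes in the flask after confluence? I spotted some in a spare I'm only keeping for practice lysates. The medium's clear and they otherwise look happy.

Yes, that's completely normal. After confluence, Caco-2 cells polarise and pump ions and water towards their basal side, and because the fluid can't escape through plastic, it lifts small patches into domes. It's a sign that they're differentiating and have good tight junctions.

They're fine for practice lysates. Keep feeding every two to three days, and rinse gently with cold PBS at harvest, since domed areas peel more easily. For cells you're carrying forward for experiments, split at about 70 to 80% confluence.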